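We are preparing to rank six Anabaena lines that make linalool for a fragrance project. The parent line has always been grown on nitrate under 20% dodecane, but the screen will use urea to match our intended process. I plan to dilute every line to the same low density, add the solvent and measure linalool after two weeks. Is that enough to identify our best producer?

Run a pilot first, or your ranking may partly reflect which lines withstand dodecane. Good growth under solvent on nitrate does not guarantee it on urea, especially just after dilution.

Grow the parent on 1 mM urea and on 2 mM nitrate, keeping later feeds equal in nitrogen. Use three treatments in triplicate: solvent from the beginning, solvent from hour 72 and no solvent. Normalize growth to the solvent-free treatment of the same medium.

If early exposure depresses growth, plan on three uncovered days. The young cultures probably lose little linalool in that time, and sparing them a setback leaves more cells producing later. Confirm the choice by summing the linalool in the final overlay and all withdrawn samples, then dividing by culture volume. If early exposure is harmless, add the solvent immediately.

Repeat the tolerance check for each line before trusting its rank. This behaviour is documented for one Cyanothece strain and its cause is unresolved, so Anabaena may need a different interval or none.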